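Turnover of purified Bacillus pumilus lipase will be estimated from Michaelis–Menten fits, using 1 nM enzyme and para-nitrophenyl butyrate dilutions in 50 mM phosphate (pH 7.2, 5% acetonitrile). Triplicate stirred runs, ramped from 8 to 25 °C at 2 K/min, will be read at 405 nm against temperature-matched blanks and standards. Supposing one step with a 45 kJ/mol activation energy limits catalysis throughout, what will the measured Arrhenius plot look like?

Loss of active enzyme during warming would bend the plot downward at its warm end. However, the ramp lasts only 8.5 minutes and stops at 25 °C, comfortably below where this mesophilic lipase should unfold, and aggregation is unlikely at 1 nM. Active enzyme should therefore stay effectively constant. Matched blanks and standards account for spontaneous hydrolysis and changes in nitrophenol absorbance. With one step limiting throughout, the slope is −Ea/R, or −45,000/8.314. The plot of ln kcat against 1/T will be a straight line with a slope of about −5,400 K, corresponding to a roughly threefold rise in turnover from 8 to 25 °C.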